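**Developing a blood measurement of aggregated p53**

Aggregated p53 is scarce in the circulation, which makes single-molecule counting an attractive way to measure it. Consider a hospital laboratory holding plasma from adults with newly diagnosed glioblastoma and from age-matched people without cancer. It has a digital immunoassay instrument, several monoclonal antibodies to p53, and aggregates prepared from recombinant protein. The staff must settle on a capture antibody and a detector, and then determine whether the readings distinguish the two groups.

The customary aggregate assay uses one monoclonal in both roles, so that only species with repeated epitopes register. For p53, however, repetition is normal. Its native dimers and tetramers probably account for the high control readings that make this format discriminate poorly.

Unfolding is a more useful criterion. Beads bearing DO-1 collect p53 regardless of conformation, and biotinylated PAb240 then marks molecules in which a normally buried site has become exposed. Expect patient signals to fall severalfold, but control signals to fall much further.

The deciding experiment must use real plasma, since recombinant aggregates tend to flatter DO-1 detection. Measure ten or more cases and as many identically collected controls with each detector. Examine the ROC curves and the distance between controls and blank, and retain the pair with clear separation and low controls. Recombinant material remains a positive control, while silica particles bearing both epitope peptides make a more reproducible calibrator.

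Interpretation requires restraint. Unfolded monomers can register, other brain tumours can raise the reading, and it does not indicate TP53 mutation status. Clinical evidence is limited, so validate any cutoff in independent samples.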